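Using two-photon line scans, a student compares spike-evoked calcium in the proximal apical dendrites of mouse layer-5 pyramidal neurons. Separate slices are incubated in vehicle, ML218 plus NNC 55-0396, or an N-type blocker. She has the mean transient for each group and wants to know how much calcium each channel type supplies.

1. What would most people try first?

They would calculate 1 − drug/vehicle, assuming identical dendritic spikes.

2. Why might that mislead?

The T-type cocktail can shrink the spike, exaggerating T-type influx. N-type block can widen it through lost BK potassium channel activation, raising calcium.

3. What should she do?

Since laboratories' findings differ, she should measure spike height and width at her scan site in every group. Shrinkage leaves the share unresolved. If spikes widen early or calcium rises, she should block BK first with 1 μM iberiotoxin, add the blocker and calculate 1 − both/iberiotoxin.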